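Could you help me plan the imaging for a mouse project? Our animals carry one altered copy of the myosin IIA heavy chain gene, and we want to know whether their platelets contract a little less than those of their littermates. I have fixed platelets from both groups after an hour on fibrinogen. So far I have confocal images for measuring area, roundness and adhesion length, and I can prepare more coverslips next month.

A platelet can lose about half its pulling force and still look normal. With mild myosin inhibition, what loosens is the packing inside bundles and adhesions, so matching shapes would not clear your mutants.

Start with vinculin, labelled with Alexa Fluor 647 and imaged by STORM. Run DBSCAN inside adhesions, trying a 17 nm radius and 15 points minimum, then check and fix these settings using controls. Record each nanocluster's area and its localisations per unit area. Weaker myosin should give bigger, more thinly populated clusters.

On separate coverslips, use STED for phalloidin and myosin IIA. Divide the background-corrected intensity integrated across each bundle by its width, and take each cell's median myosin cluster intensity. Look for decreases, remembering that a mutation could also alter myosin abundance.

Process littermates together with identical settings, sample 20 to 50 cells each blind, and compare summaries per animal.

The evidence comes from drug treatment and is thin, so your mice need their own validation. Include wild-type platelets with 3 µM blebbistatin, and check force on micropost arrays.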